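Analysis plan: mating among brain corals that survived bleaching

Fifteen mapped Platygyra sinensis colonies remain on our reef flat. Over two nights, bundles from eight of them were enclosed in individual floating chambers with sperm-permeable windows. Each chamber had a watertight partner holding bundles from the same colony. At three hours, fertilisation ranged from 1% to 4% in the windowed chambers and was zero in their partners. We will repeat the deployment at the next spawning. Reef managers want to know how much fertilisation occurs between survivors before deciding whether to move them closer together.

The primary outcome will be outcrossed fertilisation established from larval genotypes. Platygyra can self, and enclosed eggs meet parental sperm whether or not any arrives from outside. Subtracting blank controls could therefore overstate mating between survivors by the entire measured amount.

1. We will sample tissue from all fifteen colonies, keep egg batches separate, and record spawning nights and times. Only colonies spawning together are plausible mates.

2. Each chamber will again have a sealed partner, plus washed, sperm-free eggs to test for parthenogenesis.

3. After retrieval into filtered seawater, chamber eggs and all controls will be staged at about three and six hours after spawning. First cleavage takes one to two hours, so two-cell embryos at six hours imply fertilisation at four to five. Fertilisation after isolation suggests selfing. Evidence for delayed selfing is slight, and these counts will check for it in our colonies.

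4. Embryos will be isolated by the four-cell stage, before they readily fragment, and reared for about 36 hours. Larvae and adults will be genotyped at several hundred filtered SNPs.

5. Paternity analysis will permit selfing and list the mother as a possible father, since omitting her would exclude a leading explanation. We will allow for genotyping error and unsampled fathers, compare CERVUS and COLONY, and validate both on known crosses.

6. Larvae with non-maternal alleles beyond expected error will be classed as outcrossed. The rest will be classed as selfed if they retain about half the mother's heterozygous loci, or clonal if they retain nearly all. Sperm-triggered meiotic parthenogenesis will remain hard to exclude.

7. For each mother, we will report total fertilisation multiplied by the outcrossed fraction. If none of n larvae is outcrossed, the fraction's 95% upper limit is roughly 3/n, which is optimistic for the reef when few mothers are represented.

Managers will receive ungenotyped counts, including our existing ones, as upper bounds that could consist wholly of selfing.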